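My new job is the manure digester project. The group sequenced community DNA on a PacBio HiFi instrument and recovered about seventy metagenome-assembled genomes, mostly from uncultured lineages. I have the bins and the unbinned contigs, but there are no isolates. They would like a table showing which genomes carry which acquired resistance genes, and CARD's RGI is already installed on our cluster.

Most people would run RGI on each bin as it comes and tabulate the Perfect and Strict hits. I'm tempted, but these contigs face the same gene-specific bitscore cutoffs as isolate genomes. Some cutoffs are tight enough that a handful of amino acid changes turns a complete gene into a Loose hit, which RGI leaves out. Accurate reads won't save me, because the changes are real, and CARD hardly represents these organisms. Here is what I need to do.

1. I'll run `rgi main` with `--include_loose` on the bins and unbinned contigs. This matters most, since I can't assess what was never reported. Using `--include_nudge` would promote hits of at least 95% identity regardless of length, so it could pass fragments.

2. Across all three categories, I'll retain protein homolog hits reaching 80% identity and measuring 80–120% of the reference. I'll verify that each alignment covers most of that reference, since similar length alone doesn't establish this.

3. Those limits haven't been validated, so I'll rank hits by identity and look for a break above the background. Intermediate matches get individual attention, as do those with `Best_Hit_Bitscore` slightly below `Pass_Bitscore`.

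4. I'll put all the same sequences through ResFinder without demanding exact matches.

5. I'll accept intact genes backed by both programs and decide the others by aligning them to the reference. Neighbouring mobility genes and unusual GC content will support acquisition.

6. With no susceptibility data, I can claim only carriage. Resistance through point mutations would need its own analysis.

Empty cells will mean "not detected" under the stated versions and thresholds, particularly as bins often lose their plasmids. Evidence on how frequently the cutoffs hide genes is thin, so I'll count how many accepted calls were Loose, and run a known variant carrier alongside if we have one.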